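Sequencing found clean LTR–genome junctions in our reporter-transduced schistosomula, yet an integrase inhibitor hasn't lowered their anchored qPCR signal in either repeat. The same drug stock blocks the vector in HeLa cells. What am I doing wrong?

Probably nothing. In intact schistosomula, antiretrovirals can leave the provirus signal undiminished despite real integration, so your junctions are the better evidence. Limited uptake or efflux may be why, though the cause is unknown, and the HeLa result doesn't show that the drug reaches its target in worms. Switching drug class is no reliable fix, so use controls that don't depend on drug delivery:

- Compare active, nuclease-treated vector with a matched dose inactivated at 65°C for two hours. If heating abolishes the signal, that and your junctions support transduction.

- Rule out signal from unintegrated vector or plasmid, which integrase inhibitors don't reduce. Rerun your existing DNA with and without the anchor primers in round one. Similar Cts mean background dominates, so nuclease-treat the vector, wash thoroughly and harvest later, around day seven.

- Check that your junctions are varied, and report separately those joining at the LTR's terminal CA, since recombination and PCR chimeras can mimic integrase insertions.

If you need to show integrase dependence, use an integrase-dead D64V vector matched by p24, which sidesteps uptake altogether. If that gives the same signal too, the qPCR isn't measuring integrase activity, and I'd compare unique junction counts from equal DNA inputs instead.

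Further dosing is only exploratory. If you pursue it, try 1, 10 and 50 µM with matched DMSO and viability checks. Pretreat overnight, keep the drug present during transduction, renew it daily and use as little serum as the larvae tolerate, to limit binding. A rise in 2-LTR circles with drug suggests it is reaching integrase.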